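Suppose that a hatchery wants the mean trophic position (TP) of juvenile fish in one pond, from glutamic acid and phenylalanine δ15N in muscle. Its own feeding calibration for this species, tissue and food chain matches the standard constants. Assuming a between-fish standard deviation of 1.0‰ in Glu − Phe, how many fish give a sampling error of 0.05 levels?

The calculation depends on a fixed enrichment per step, and no sample size can repair a factor that belongs to a different animal. Killer whale skin shows the danger, since the standard equation reads about two levels low. In Norwegian whales, the proline formula TP = 1 + (Pro − Phe − 3.1)/4.5 is more plausible, although mixed results elsewhere mean that users must check each species and tissue against known diets.

Such bias needs constants that do not fit the consumer. Here the hatchery's calibration already shows that they fit, so use TP = 1 + (Glu − Phe − 3.4)/7.6 unchanged. The standard deviation becomes 1.0/7.6, or about 0.13 levels, and the required number is (0.13/0.05)², rounded up. Sample seven fish and analyse them as usual.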